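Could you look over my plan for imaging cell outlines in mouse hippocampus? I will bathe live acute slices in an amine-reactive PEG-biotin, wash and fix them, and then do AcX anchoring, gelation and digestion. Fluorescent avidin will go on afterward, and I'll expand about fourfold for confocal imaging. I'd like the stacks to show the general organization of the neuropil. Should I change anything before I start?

Anchor with AcX as planned, because that ties your biotinylated tissue proteins into the gel. Then gel, digest, wash, add fluorescent avidin, wash and expand.

Poor retention arises when brain is stained with the lectin wheat germ agglutinin and anchored conventionally. There, biotinylated lectin plus streptavidin acrylamide gives brighter signal, though results differ between labs and need checking locally. Your biotin is covalently attached to the tissue's own proteins, so no lectin has to be retained.

Include the usual slice without PEG-biotin to assess background, and proceed with your protocol unchanged.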